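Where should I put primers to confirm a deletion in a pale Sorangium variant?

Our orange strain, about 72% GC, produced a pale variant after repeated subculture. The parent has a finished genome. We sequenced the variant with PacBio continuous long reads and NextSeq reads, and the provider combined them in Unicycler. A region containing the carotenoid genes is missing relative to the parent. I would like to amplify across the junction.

Reassemble the variant from its PacBio reads alone before ordering primers. Unicycler inherits holes in its short-read graph, whatever long-read platform you use. At your GC content, those holes can swallow complete clusters, sometimes a tenth of the genome, even with abundant long reads and deep PCR-free libraries. Against a finished parent, they look like deletions.

Use Canu, then polish with Pilon and the NextSeq reads. Align the nucleotide sequence to both the provider's assembly and the parent. Calculate (long-read length − hybrid length) / hybrid length, ignoring contaminants and duplicated ends, to gauge the shortfall.

Next, map the variant's raw PacBio reads to the parent. If they cover the carotenoid region throughout, it is still there and the colour needs another explanation. If the new assembly lacks it, nothing maps specifically within it, and reads join its flanks, design primers on either side of that join.

This problem does not appear in every lab, and hybrids at roughly 30–68% GC can be essentially complete, so test your variant before assuming either outcome.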